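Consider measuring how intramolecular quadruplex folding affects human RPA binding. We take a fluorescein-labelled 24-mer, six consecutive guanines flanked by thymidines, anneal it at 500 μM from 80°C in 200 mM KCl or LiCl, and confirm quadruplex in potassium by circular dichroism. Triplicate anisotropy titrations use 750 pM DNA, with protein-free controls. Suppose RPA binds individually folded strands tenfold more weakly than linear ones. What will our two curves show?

Anisotropy will tell me that the fluorescein is tumbling more slowly, but not which DNA structure RPA has bound. An intramolecular quadruplex needs four guanine tracts, and this strand has one. At 500 μM in potassium, it will instead form a parallel four-stranded assembly. That gives a convincing quadruplex CD spectrum with no individually folded strands present.

Could dilution to 750 pM rescue this? Six stacked quartets in 200 mM potassium dissociate extremely slowly, so the tetramers should persist, and any released strands would be linear.

Each tetramer also carries thymidine tails, about nine nucleotides long if the tract is central. RPA can engage these without unfolding the core, and their clustering may partly offset their shortness. Protein-free controls correct the starting anisotropy but cannot separate these binding modes.

I expect lithium to show tight binding to linear DNA, with a midpoint roughly around nanomolar. Potassium will show binding to tailed tetramers, probably weaker and with a different baseline and amplitude, but the assumed tenfold shift does not apply. To measure that, I would use a four-tract sequence such as the human telomeric repeat, anneal at low micromolar concentration, and confirm monomers by native gel and concentration-independent melting.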